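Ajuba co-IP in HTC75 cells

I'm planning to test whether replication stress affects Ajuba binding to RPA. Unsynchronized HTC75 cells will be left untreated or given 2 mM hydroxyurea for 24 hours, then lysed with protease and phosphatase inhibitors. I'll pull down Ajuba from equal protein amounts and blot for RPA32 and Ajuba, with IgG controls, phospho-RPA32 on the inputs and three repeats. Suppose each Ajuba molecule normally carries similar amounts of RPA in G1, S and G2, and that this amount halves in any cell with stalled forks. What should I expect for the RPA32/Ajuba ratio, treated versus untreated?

Hydroxyurea depletes dNTPs and stalls forks in cells that are replicating, while a co-IP averages over all the Ajuba in the lysate. A brief treatment would therefore affect only the S-phase minority. However, 24 hours is roughly a full HTC75 cycle, so most cells will reach S phase and become trapped there with stalled forks. That redistribution has no effect of its own, because you assume equal baseline binding across phases.

Expect the treated RPA32/Ajuba ratio to be **about half the untreated value, roughly 0.5–0.6**. For example, if 85% of the Ajuba comes from stalled cells, the result is 0.85 × 0.5 + 0.15, or about 0.58.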